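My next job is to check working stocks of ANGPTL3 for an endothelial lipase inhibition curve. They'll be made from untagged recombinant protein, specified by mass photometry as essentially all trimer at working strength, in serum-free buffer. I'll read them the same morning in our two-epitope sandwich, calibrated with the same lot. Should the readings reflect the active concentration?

People usually ask whether a tag could mask an epitope, but this protein has none.

I do notice that I'm taking a count of everything recognised as a count of one functional form. That overestimates whenever something else in the tube answers to the same reagents. It happens with human serum, where this sandwich counts abundant, apparently inactive monomer against a trimeric standard. There I'd need identical capture and detection antibodies to pick out the trimers.

But that error requires a monomer pool, and these stocks have essentially none. A measurement that distinguishes the forms already accounts for the material as trimer, and I'm adding no serum. Sample and standard are alike, so I expect the readings to give trimer concentration within ordinary assay error. I'll run the sandwich as usual, divide ng/mL by 190 to get nM, and set up the curve.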